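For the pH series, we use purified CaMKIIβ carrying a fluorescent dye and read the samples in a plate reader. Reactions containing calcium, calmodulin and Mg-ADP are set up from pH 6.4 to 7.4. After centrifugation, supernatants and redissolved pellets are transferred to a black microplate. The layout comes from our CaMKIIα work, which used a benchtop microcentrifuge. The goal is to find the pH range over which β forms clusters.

1. Clear the labeled stock for 45 min at 100,000 × g and 4 °C. Aggregates left from labeling would otherwise add pellet fluorescence.
2. Include non-induced tubes at pH 7.4 with EGTA, omitting calcium, calmodulin and ADP. They reveal how much free kinase sediments.
3. **Run equal volumes in the ultracentrifuge for 30 min at 100,000 × g and 4 °C.** At a microcentrifuge's 16,000 × g, β clusters mostly stay suspended, probably being smaller or less compact than α clusters. The curve could look flat however sensitive the reader is.
4. Read both fractions in matched buffer and volume, since pH can affect fluorescence. Subtract blanks and divide pellet signal by total signal.
5. Plot each fraction beside the control and give their ratio, because only the excess reflects induction.
6. Confirm that controls stay mostly soluble, as these spin settings may not suit every rotor. If they do not, recheck the stock and reduce the time.
7. Check unlabeled β at pH 6.4 on a gel, because the dye could alter clustering.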